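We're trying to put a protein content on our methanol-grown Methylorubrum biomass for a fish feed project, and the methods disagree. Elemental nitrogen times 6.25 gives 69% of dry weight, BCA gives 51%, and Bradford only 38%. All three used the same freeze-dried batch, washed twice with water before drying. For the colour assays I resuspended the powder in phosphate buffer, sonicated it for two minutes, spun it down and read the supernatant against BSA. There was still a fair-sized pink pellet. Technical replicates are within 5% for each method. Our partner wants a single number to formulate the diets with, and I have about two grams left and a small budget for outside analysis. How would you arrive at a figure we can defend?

I'd spend the budget on total amino acid analysis and report the sum of anhydrous residues as true protein. Send about 500 mg for duplicates, including performic acid oxidation for methionine and cysteine, and separate tryptophan analysis if affordable. Correct for residual moisture. Your partner will need that amino acid profile anyway.

Expect something between 51% and 69%. Nitrogen times 6.25 also counts nucleic acids and cell wall nitrogen, while your colour assays missed the membranes and unbroken cells in that pink pellet. To check cheaply, heat whole powder in 2% SDS and repeat the BCA with matched standards. Drop the Bradford.

If they need a number today, give "69% crude protein (N × 6.25)", the feed convention, and make sure all ingredients are compared on the same basis.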